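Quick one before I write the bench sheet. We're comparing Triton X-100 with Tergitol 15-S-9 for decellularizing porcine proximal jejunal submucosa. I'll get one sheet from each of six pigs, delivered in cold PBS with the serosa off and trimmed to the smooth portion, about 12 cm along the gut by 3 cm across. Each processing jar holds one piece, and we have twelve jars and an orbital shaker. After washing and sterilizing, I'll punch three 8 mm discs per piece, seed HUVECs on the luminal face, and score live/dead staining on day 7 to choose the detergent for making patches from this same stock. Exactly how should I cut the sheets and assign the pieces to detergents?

A difference in day 7 viability could come from the tissue as easily as from the detergent, and the strongest candidate is the pig. Thickness, fat content and matrix composition vary between animals, so giving whole sheets to each detergent would bury a modest effect in that variation. Splitting every sheet between the detergents removes it from the comparison and fills your twelve jars exactly.

Position within a sheet is the next candidate. The intestine changes along its length, but over much greater distances than the 6 cm separating the centres of two adjacent halves. Around the circumference, vessel entry and lymphoid tissue can vary within centimetres. Trimming to the smooth portion should have removed most of that, and a crosswise cut gives both halves the same circumferential band anyway. It also leaves pieces with ample room for three 8 mm discs clear of the edges.

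Seeding the wrong face could also imitate a detergent effect, since the two surfaces differ and the pieces will tumble on the shaker. An asymmetric notch keeps them identifiable. Finally, discs from one piece share a pig and a jar, so they improve that piece's measurement while your replication remains six pairs.

Cut each sheet crosswise into two 6 × 3 cm pieces, one per jar, notching each asymmetrically to identify the luminal face. Within each pig, toss a coin to assign one half to Triton and the other to Tergitol. Average the three discs per piece and compare the six paired differences. I am confident this is a fair comparison for your stock.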